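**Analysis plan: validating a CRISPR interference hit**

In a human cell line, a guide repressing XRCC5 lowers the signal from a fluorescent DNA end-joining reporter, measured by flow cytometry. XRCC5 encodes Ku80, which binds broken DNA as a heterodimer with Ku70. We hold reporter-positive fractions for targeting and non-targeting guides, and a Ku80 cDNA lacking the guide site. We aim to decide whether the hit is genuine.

The natural first test is to restore Ku80 alone and discard the hit if repair stays low. However, Ku80 needs Ku70 for stability, and available Ku70 may be insufficient even though its gene was not targeted.

We will therefore give repressed cells empty vector, Ku80, Ku70, or both, comparing each reporter-positive fraction with the empty-vector and non-targeting values. Recovery confined to the pair will support a genuine, partner-dependent hit. Ku80 may prove sufficient in this line, but its failure alone will not be grounds for calling the guide off-target.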